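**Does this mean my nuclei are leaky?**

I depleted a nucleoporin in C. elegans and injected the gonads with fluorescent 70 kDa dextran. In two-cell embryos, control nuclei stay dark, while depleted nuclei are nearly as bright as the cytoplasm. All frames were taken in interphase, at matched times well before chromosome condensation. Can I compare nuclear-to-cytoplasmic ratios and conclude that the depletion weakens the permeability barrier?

**Best answer:** Yes. Dextran becomes misleading in these embryos after mitotic envelope breakdown, when it accumulates in the spindle region and makes a poor baseline for protein enrichment. Your frames are from interphase, and you are measuring exclusion from nuclei, which is a job dextran does well.

Subtract background, divide the mean intensity inside each nucleus by that of nearby cytoplasm, and compare the groups with embryos as your replicates. Dark control nuclei show that your preparation is normally excluded. Consistently higher ratios after depletion support a leaky barrier, so keep your current tracer.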